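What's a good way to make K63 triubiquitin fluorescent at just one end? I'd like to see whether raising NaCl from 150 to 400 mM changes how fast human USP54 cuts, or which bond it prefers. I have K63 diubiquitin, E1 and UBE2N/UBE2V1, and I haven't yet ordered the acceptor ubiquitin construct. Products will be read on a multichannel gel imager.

Whatever you attach will be in the reaction along with the salt, making it a second variable. Labeling reagents are chosen for their ability to bind proteins, and some also interfere with the protein you're studying.

The tempting route, a tetracysteine tag plus FlAsH, has that problem: FlAsH impairs USP54, maybe by engaging its cysteines. Your rates would start out too low, and if cleavage became undetectable at 400 mM, you might give salt all the blame.

Order an acceptor with its terminal glycine replaced by a short, single-cysteine tail. Assemble and purify the trimer, then give it 1.1 equivalents of TAMRA–maleimide for an hour at room temperature in PBS with 1 mM TCEP. Stop with 5 mM DTT, dialyze and run size exclusion. Pick your USP54 concentration using unlabeled chains, and compare the two substrates by Coomassie at both salt levels before you fine-tune it.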